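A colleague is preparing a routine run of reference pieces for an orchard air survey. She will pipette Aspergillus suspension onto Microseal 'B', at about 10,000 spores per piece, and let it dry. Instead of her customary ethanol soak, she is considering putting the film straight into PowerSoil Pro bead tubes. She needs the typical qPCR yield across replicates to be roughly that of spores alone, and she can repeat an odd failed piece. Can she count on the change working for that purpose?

Yes. Her film, kit, fungus and way of loading are the ones for which bead-beating the film gives recovery comparable to spores alone. The supporting data are limited and single pieces sometimes fail, so she should keep her replicates and controls.

Her customary method is the part to abandon. Soaking film in ethanol or acetone, discarding it and extracting the dried residue can leave no qPCR signal at all, even from a well-loaded piece. Why this happens has not been worked out.

She should trim each piece to 3 × 1 cm and close it into a loose fold, so that nothing but the edges meet. It goes into the bead tube with 800 µL of the kit's lysis solution and no solvent. One set of beating is three 45-second cycles at 4.5 m/s, separated by 15-second pauses. She should run two sets, icing after each, then carry on through the kit and collect the DNA in 36 µL of C6.

Her first batch can double as the recovery check. It needs three loaded pieces, three matching doses of film-free spores and a blank film, plus three soaked pieces if she still has any use for that method. She should add known DNA to an aliquot from every extract and, wherever it amplifies late, dilute or clean that extract and measure again. Recovery within about twofold of the film-free spores is a pass. Before the survey, she should confirm this at the load expected in the orchard, without relying on detection below about 100 spores per piece.

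The yes covers her reference pieces. Natural outdoor deposits give sequenceable DNA, but the fraction recovered is not established. Another adhesive or kit would need a fresh spike test, because direct beating fails on some materials and an intact appearance does not show that the DNA was recovered.

She should make the change, and revisit the adhesive or lysis conditions only if uninhibited extracts keep coming out low.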